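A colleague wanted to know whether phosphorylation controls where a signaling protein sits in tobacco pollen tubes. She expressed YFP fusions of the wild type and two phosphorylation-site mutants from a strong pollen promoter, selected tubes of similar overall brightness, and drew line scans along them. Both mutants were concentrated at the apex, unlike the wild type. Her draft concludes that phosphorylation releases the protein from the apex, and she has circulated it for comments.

Comparing identically tagged proteins is the usual control, but it assumes that the tag behaves the same way on each. Many YFP variants stick weakly to themselves. If a mutation raises the apical concentration slightly, that stickiness could build a conspicuous deposit that the untagged mutant would never form. Equal overall brightness does not ensure equal apical concentration, and the second allele is no safeguard because it also carries YFP.

Before proposing a release mechanism, she should check which YFP she used and remake the wild type and mutants with an unrelated monomer, such as mScarlet. The promoter, linker and tagged end should stay the same, and the new wild-type fusion must remain functional. At comparable expression, she should divide background-subtracted mean apical intensity by background-subtracted mean shank intensity, judging differences against variation between transformations.

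Enrichment with both tags would justify studying release. Enrichment with YFP alone is probably artifactual, although staining an epitope-tagged version would be needed to tell which fusion is faithful. For now, the draft can claim only that the mutant YFP fusions accumulate.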